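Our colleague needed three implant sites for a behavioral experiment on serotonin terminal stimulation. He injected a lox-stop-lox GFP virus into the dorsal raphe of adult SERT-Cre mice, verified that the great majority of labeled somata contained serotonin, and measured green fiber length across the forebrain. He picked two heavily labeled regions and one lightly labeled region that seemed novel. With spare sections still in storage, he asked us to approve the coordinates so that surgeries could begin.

Most people would do as he did, checking the somata and then choosing sites by GFP. However, these vectors can express without Cre, and about two thirds of dorsal raphe neurons are not serotonergic. From one in a hundred to one in ten labeled ascending axons may come from such cells. Should they cluster in his novel region, he could spend months studying a pathway he has misidentified. How often that happens is unknown, and switching to FLEX would not rule it out.

We recommend the following work before surgery.

1. Locate tortuous, varicose fibers in a series stained for GFP with nickel-DAB. Pull adjacent sections covering all candidate sites and the raphe.
2. Incubate these at 4°C for 48 hours in chicken anti-GFP (1:1,000), goat anti-serotonin transporter (1:5,000) and rabbit anti-serotonin (1:5,000), diluted in PBS with 0.2% gelatin and 0.25% Triton. Follow with spectrally distinct donkey secondaries (1:200) for two hours at room temperature, titrating until thin axons are visible.
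3. Image every site as a confocal stack (63×/1.4, one Airy unit). Count an axon only when transporter or serotonin signal accompanies it through consecutive planes. This is the deciding step, because it tests the actual fibers beneath the proposed implant.
4. Divide colabeled GFP length by total GFP length for each site in each mouse. Tabulate GFP-only fibers as unconfirmed, and use neighboring GFP-negative serotonin axons at equal depth to judge whether staining succeeded.
5. Examine the same sites in injected Cre-negative mice, and plot the labeled somata in the experimental brains to establish the source.

He should then choose among confirmed fields only. The two dense regions will probably hold up, while the sparse one has the most to prove.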